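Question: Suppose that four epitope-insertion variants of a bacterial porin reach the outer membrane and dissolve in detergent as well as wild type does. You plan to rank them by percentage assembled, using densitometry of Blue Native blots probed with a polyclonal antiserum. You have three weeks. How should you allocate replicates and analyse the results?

Model answer: Loss of insoluble protein is the obvious worry, but solubility is equal here. The real weakness is the assumption that every form binds the probe equally. A form with obstructed sites is undercounted in every replicate. Similarly, amyloid fibrils grown with an amphipol polymer can barely register with their usual dye, possibly because polymer blocks it. Here, insertions and subunit contacts may remove epitopes from the large complex, putting a working variant last.

Drop the percentages, which band intensities cannot reliably supply. A polyclonal can miss the full-size complex while showing a smaller species, and anti-tag detection can fail too. Spend the first week probing duplicate blots with both. Use the remainder for a cellular transport assay and at least 100 bilayer insertion events per variant, across three or more membranes. Classify a variant as impaired only when both probes show just smaller forms and function agrees.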